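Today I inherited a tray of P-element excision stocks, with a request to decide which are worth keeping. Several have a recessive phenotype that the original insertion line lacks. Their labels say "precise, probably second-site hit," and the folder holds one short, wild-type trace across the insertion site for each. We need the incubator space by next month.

What do those traces actually tell me? They clear a few hundred bases, but an excision chromosome could have a tiny indel 1–2 kb away. More gels wouldn't reveal it. I need overlapping reads from homozygotes through the whole gene and promoter, reaching at least 2 kb on both sides. I'll read the original insertion line and background strain too, or I could mistake old polymorphisms for damage. Anything new gets a separate confirming PCR. I can't say how likely such a lesion is, but these could be useful alleles, so the vials stay until I've looked.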